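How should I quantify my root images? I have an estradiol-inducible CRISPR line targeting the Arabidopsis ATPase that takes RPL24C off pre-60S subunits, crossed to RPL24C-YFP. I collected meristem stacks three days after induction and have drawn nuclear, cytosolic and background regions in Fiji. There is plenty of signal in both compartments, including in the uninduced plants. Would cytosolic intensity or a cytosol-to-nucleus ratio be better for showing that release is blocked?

Neither will settle it with that fusion. RPL24C-YFP already fills the cytosol, where you cannot distinguish free from ribosome-bound protein. Its intensity there drops during a release block in Arabidopsis, so the rise familiar from yeast and human cells is the wrong expectation. A ratio adds another ambiguity, since it climbs whenever the nucleus alone fades.

Cross your CRISPR line to YFP-NOG1-1 instead. This factor is nearly invisible in normal cytosol but gets stranded there when release fails. Check that baseline in your uninduced plants, then repeat your day-three imaging with fixed laser power and gain. Report mean cytosol minus background as your main result. You can add (cytosol − background)/(nucleus − background) as a supplement. There is too little evidence for a standard threshold, so measure how much your control roots vary.

To claim that RPL24C itself is stuck, you also need biochemistry. Induce callus for six days, separate cytosolic 60S particles on sucrose gradients, and run mass spectrometry. After normalizing to total signal, look for enrichment of RPL24C, NOG1-1 and BUD20 over controls.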